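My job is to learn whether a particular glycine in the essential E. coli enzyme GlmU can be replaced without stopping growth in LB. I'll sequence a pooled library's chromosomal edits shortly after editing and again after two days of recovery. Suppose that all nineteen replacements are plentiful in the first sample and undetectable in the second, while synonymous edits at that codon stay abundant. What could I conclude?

Most people would ask whether the edits were ever made, but the first sample would establish that. I'm more struck by how early the readout comes. An early showing can overstate success, because whatever passes it may still fail a later demand.

With essential genes, defective variants can hang on through recovery, probably using spare enzyme capacity, and leave at rates peculiar to each gene. Counting survivors fairly takes about 15 more generations and a shared plateau in dropout.

That lingering may well occur elsewhere in my library. But it only makes bad variants look acceptable, and my conclusion would rest on variants that have already gone. Further growth couldn't turn their loss into evidence of tolerance. I'll use the recovery sample as planned, and on that result report that every replacement is lethal or severely impairs growth in LB.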